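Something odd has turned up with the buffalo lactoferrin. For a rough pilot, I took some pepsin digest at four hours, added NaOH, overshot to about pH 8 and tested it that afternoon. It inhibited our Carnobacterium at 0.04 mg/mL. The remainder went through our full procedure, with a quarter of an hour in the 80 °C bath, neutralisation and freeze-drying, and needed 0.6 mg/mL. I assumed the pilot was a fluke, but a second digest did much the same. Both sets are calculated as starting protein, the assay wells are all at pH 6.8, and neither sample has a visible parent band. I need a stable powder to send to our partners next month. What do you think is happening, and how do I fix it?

The 80 °C step is most likely costing you the activity, and your overshoot has given you a better stop. Pepsin is irreversibly inactivated at about pH 8, so the pilot was stopped without heat. Heating can weaken a lactoferrin digest enough to explain your fifteenfold gap. Lactoferricin itself tolerates heat well, but a crude digest may contain little of it and depend on larger fragments or peptides acting together. These may unfold or aggregate in the bath, or be cut further while the sample warms, although the mechanism is uncertain. Losing the parent band doesn't mean the two digests contain the same peptides.

The next possibility is that active material precipitates on neutralisation and is lost in a spin or filter that the pilot skipped. The third is loss during drying and reconstitution, through sticking or incomplete dissolution. Either would look like lower potency when you calculate from starting protein.

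To separate these, split one four-hour digest three ways. Take one portion to pH 8 without heat, give one the usual heat and neutralisation, and take the third to pH 8 before heating. Match the final pH and salt, then assay each fresh and after freeze-drying, all in the same run, with an enzyme blank matched for salt. If only the acid-heated portion is weak, blame continued digestion or hot acid. If both heated portions are weak, the active material is heat-sensitive. If only the powders are weak, it is drying or reconstitution. Look for at least a fourfold MIC difference across independent digests, since twofold is within assay noise. Test any cloudy sample before and after clarifying.

For the shipment, I would skip the bath and gradually stir in 1 M NaOH until the pH is stable at 8.0, hold for 15 to 30 minutes at room temperature, return to pH 7 and freeze promptly for drying. Dry the whole digest, since size fractionation can also lose activity. If the powder is weak, try dissolving it in 0.01% acetic acid in low-binding tubes. Without the heat step, check sterility, and confirm that any filtration preserves activity.

Pack it in sealed vials with desiccant, store at -20 °C, and retest one after a week at room temperature to mimic transit. If drying remains the problem, send frozen aliquots on dry ice after checking that they survive a thaw. Ask your partners to confirm activity against their own organisms, which may be much less sensitive, and after any heating they plan.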